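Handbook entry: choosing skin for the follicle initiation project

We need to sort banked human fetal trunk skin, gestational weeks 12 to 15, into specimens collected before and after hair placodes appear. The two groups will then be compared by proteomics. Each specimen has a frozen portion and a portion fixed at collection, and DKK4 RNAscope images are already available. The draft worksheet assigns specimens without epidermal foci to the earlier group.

1. Restain for EDAR, FGF20 or SHH before assigning any specimen. DKK4 marks mouse placodes strongly but is essentially invisible in uncultured human fetal skin. The worksheet would put placode-bearing skin in the earlier group and spoil the protein comparison.

2. Classify by those markers and morphology across several sections. Trunk placodes emerge around weeks 13–14. Where none appear, require a positive housekeeping probe to exclude degraded RNA.

3. Do not settle doubtful cases by DKK4 RT-PCR or overnight culture. PCR detects traces that cannot be localised, and culture itself raises expression.

4. Validate the probe before reporting the existing images. Keep fresh fetal skin on filters at 37°C for about 20 hours in DMEM with 5% fetal bovine serum, adding vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2. Expect weak and clearly increased staining, respectively. Blank stimulated tissue calls for troubleshooting.

5. Once the probe passes, record unstained EDAR-positive placodes as having DKK4 below detection. Supporting evidence is limited, and trace or transient expression remains possible.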